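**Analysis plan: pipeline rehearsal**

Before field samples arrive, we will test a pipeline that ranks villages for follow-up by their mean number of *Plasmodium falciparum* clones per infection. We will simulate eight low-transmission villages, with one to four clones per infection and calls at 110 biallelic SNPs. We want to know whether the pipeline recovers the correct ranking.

We will run THE REAL McCOIL's categorical method with maxCOI 4, our simulated maximum, and a starting value of 2 in every village. Matching the true maximum is more accurate than allowing 20. With 20 and the default start of 15, some simulated low-transmission single-clone samples receive estimates in the teens despite lacking heterozygous calls, which could reorder villages. Because the lower cap may merely clip such errors, we will check that samples without heterozygous calls score about 1. Rankings will be issued with both settings, and estimates well above 1 in those samples labelled as likely artifacts.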